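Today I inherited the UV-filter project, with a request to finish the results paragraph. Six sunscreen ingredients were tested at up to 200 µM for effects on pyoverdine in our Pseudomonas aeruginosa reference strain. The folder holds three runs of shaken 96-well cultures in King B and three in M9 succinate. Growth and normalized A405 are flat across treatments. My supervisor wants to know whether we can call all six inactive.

These numbers come from cells making pigment in small wells, where oxygen may arrive more slowly than it is used. If that held the controls back, I could be missing even a reduction of more than half. Both media would share the blind spot. I have little evidence on how common this is, so I need flasks to settle it for our strain.

I'll grow 5 mL M9 succinate cultures in 50 mL Erlenmeyers at 180 rpm. All six filters go in at 200 µM, assuming growth remains normal. With a solvent control and three biological replicates, that makes 21 flasks. A companion plate gets the same inocula, treatments, and temperature.

I'll match harvests using growth curves, subtract filter-only blanks from supernatant A405, and divide by density. Then I'll estimate treated/control ratios and confidence intervals separately for each vessel, and see whether the plate controls make less.

Any disagreement means reporting both and running dose responses in the responsive vessel. For now, my paragraph will say "no effect detected in microplate cultures."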